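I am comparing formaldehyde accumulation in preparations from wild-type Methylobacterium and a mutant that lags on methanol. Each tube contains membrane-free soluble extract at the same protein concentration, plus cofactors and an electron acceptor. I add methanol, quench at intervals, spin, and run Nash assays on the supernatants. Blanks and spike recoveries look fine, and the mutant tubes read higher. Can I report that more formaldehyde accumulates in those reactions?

Yes, you can. Supernatant readings become ambiguous when intact cells hold a separate pool, because a strain may release extra formaldehyde while staying normal inside. That situation calls for lysed pellets and viability counts. Your tubes contain membrane-free extract, so there is only one pool, and the supernatant samples it directly.

Go ahead with your Nash data. Subtract the matching blanks, convert absorbance to concentration using your standards, and correct for dilution by the quench. Plot both time courses with their replicate variation, and report the difference as net formaldehyde accumulation in the extracts.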